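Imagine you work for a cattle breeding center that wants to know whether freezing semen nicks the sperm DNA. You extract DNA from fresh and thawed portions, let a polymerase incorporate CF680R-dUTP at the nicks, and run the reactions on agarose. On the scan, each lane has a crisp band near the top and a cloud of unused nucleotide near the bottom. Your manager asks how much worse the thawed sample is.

Most of you would divide one upper band by the other. But what would you see if you left the DNA out? You might well see a band in the same place. Dye stocks can contain fluorescent impurities that move like genomic DNA. Expect that from CF680R-dUTP, and from certain batches of Atto680-dUTP.

Suppose, just for the arithmetic, that the true signals are one and three, and impurities add one to each. You would report a doubling when the signal had tripled. No standard curve rescues you.

So, before loading, send every stopped reaction through a P30 gel-filtration spin column. The beads hold back small molecules and let your DNA pass.

How large is the background really? That is poorly documented, so find out for each batch. Make two controls with all the dye, one missing DNA and one missing polymerase, and run them before and after cleanup. Afterward they should be practically empty. If they aren't, clean again. Then subtract the no-polymerase intensity, divide by the DNA in the band, measured after the column, and compare thawed with fresh.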